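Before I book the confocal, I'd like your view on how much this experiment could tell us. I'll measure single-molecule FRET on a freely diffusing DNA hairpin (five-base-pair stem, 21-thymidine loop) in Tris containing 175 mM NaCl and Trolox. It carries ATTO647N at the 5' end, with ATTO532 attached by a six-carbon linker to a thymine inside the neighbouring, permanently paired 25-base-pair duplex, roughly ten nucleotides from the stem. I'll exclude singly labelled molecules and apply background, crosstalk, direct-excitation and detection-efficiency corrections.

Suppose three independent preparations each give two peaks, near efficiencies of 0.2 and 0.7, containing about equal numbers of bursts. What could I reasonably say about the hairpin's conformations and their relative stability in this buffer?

Closing the stem should bring the acceptor near the labelled duplex, whereas opening separates the dyes by a flexible strand. With singly labelled molecules excluded, the 0.2 peak is unlikely to be donor-only signal.

Closure could alter donor quenching or rotation. However, the donor sits on a flexible linker in permanently paired DNA, about a helical turn from the stem, so its surroundings should barely change. Modest dye effects could shift inferred distances, but are very unlikely to create a separation of 0.5.

A short stem could also switch during the roughly millisecond transit. Much faster exchange would merge the peaks, so their resolution indicates lifetimes comparable to or longer than a burst, with occasional switching producing a bridge between them. Unequal burst detection could bias the counts, but even a 1.5-fold bias would shift the free energy by only about 1 kJ/mol.

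The reasonable reading is two predominant conformations, an open ensemble near 0.2 and a closed hairpin near 0.7, about equally populated. The closing equilibrium constant is near one and the free-energy difference near zero for this labelled construct in this buffer at the measurement temperature. Exchange rates would require additional photon-timing analysis.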